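Can a result repeat perfectly and still be made by the method? Assays of certain oxygen-adding enzymes include surplus iron, which can replace a peroxide product with a rearranged molecule of equal mass, probably by cleaving its oxygen–oxygen bond. Every replicate can then show the same wrong product. When a procedure transforms its sample, repetition reproduces the transformation.

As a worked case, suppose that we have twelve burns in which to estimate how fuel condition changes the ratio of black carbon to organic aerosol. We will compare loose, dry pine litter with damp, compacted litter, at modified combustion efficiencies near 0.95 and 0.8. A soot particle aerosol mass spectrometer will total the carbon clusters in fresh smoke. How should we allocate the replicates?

Allocation deals with scatter, so first ask what every run would reproduce. The laser corresponds to the surplus iron, and smoke organics to the peroxide, since the beam probably chars them. For the damp, smoldering beds, C₅⁺ and larger ions can constitute about 90% of the total, inflating black carbon roughly tenfold. Flaming beds are much less affected. Replication would thus give a precise underestimate of the contrast.

Unlike the iron, the laser cannot be omitted, so fix the calculation first. Use C₁⁺–C₄⁺ alone for every burn, excluding even C₅⁺, the leading contributor to the excess. Derive the ionization efficiency from these ions and use matching laser-on organic aerosol. Run three burns per condition, with thermal-optical filter checks, then assign the remaining six according to the scatter in the four-ion ratios.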